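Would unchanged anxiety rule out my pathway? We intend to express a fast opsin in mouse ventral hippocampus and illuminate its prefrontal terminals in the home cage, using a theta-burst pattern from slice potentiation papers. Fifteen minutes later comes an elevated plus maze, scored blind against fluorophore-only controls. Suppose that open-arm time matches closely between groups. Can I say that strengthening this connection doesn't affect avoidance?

Top answer: Your claim has two links, from treatment to physiological change and from that change to behaviour, and the first is imported from another preparation. Whenever a middle step is assumed, a negative result could mean that either link broke. Here you might clear the connection of any role when its strength had never moved.

Awake optogenetic results are inconsistent across labs, for reasons still unknown. Certain pathways potentiate just as slices predict. The mouse orbitofrontal input to dorsomedial striatum, by contrast, can show next to no change after theta-burst or 5 Hz, despite being strongly depressed by minutes of 60 Hz. That involves cortical illumination, so it can't predict what your terminals will do.

As designed, you could say only that this light pattern didn't alter avoidance. To say more, implant prefrontal electrodes in an awake cohort and record evoked responses for half an hour before and after your exact protocol. Include opsin-expressing mice given only test pulses, and compare percentage changes by animal. Look for potentiation throughout the interval when the maze would run. If it's absent, screen other patterns before testing behaviour.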